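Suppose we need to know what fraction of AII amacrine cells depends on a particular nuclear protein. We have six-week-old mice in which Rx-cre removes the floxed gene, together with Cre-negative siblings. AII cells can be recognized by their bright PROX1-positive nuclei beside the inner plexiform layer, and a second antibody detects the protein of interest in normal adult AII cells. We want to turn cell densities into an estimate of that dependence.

The natural first attempt is to cut dorsoventral sections and calculate loss as 1 − M/C, where M and C are mutant and control densities. To see what this measures, consider where the mutant cells come from.

Let f be the fraction of would-be AII cells whose lineage recombined, and L the fraction lost when the gene is absent. Assume that the effect is cell-autonomous. Unrecombined lineages supply C(1 − f) cells, and recombined lineages supply Cf(1 − L). Adding them gives:

M ≈ C(1 − fL), so 1 − M/C ≈ fL.

Thus the calculation recovers L only where f approaches one. If a third of lineages escape, even an absolute requirement looks like a two-thirds loss, however many mice are counted.

With Rx-cre, f can approach one in nasal retina while remaining lower elsewhere, including along the dorsoventral plane. The procedure follows from this.

1. Mark each eye in place and record left or right, so that nasal can be identified.
2. Stain oriented wholemounts for the protein, adding a Cre reporter if available. Support for the nasal bias is limited, so follow your own map. Choose the region by deletion, since choosing by missing AII cells would be circular.
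3. If the map agrees, cut nasotemporally and keep sections at or near the optic nerve head.
4. Calculate 1 − M/C from nasal fields at matched eccentricities. This estimates L. Give the temporal value separately, since it estimates fL.
5. Confirm the loss with an independent AII marker, because PROX1 expression alone might have changed.
6. Co-stain the remaining AII cells for the protein.

The last step tests the two terms of the sum. If L equals one, the recombined term vanishes and every remaining cell should be positive. Negative cells show that some AII cells can persist without the protein.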